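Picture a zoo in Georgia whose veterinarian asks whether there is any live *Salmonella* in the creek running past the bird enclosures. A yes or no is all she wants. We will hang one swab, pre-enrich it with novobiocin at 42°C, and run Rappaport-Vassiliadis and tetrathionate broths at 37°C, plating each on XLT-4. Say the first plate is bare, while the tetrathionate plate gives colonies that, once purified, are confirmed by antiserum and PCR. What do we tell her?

Some of you will want another plate, and I can see why. With southeastern US creek swabs, that pre-enrichment and those temperatures, both broths miss some *Salmonella*. A laboratory that treats two negative broths as final can lose a fifth of its positives or more. That is why, when both come up empty, we streak the pre-enrichment straight onto XLT-4 and confirm any suspect colonies.

But look at what we would be holding. The tetrathionate broth has given us a purified, confirmed isolate. The mistake we guard against is calling a positive swab negative, and we cannot make it with this swab. The bare plate does not cancel the other one, because a confirmed isolate from either broth is enough.

Now think about her question. She has asked only about presence. If an additional plate grew *Salmonella*, our answer would be yes, and if it grew nothing, our answer would still be yes. So we record tetrathionate as the route, finish the work there, and tell her that the creek swab contained live *Salmonella*.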